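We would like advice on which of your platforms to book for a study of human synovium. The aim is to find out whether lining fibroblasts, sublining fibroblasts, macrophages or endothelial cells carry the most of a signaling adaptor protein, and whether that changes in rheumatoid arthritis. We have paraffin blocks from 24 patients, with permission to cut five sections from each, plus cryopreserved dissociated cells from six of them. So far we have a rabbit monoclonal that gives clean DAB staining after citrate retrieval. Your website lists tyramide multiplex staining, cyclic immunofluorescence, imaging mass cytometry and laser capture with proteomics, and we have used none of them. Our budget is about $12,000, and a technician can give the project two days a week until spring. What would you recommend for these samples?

We recommend tyramide multiplex staining on all 24 patients, with a second adaptor antibody to confirm the ranking. It builds on your working antibody, covers whole sections, and is the best fit for your budget and staffing.

1. Build a six-marker panel. We would start with the adaptor, CD68 for macrophages, CD31 for endothelium, and podoplanin, CD55 and CD90 for fibroblasts, plus DAPI. CD55 and position identify lining fibroblasts. CD90 marks sublining fibroblasts but also endothelium and mural cells, so exclude vessel walls from that class.

2. Optimize on spare synovium or tonsil for six to eight weeks. Begin with citrate retrieval and your DAB dilution, then titrate downward, because tyramide saturation can flatten real differences. Check antibody stripping and whether the adaptor epitope tolerates repeated heating.

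3. Allocate one section to H&E, one to the panel and one to validation, keeping two in reserve. Cut them shortly before staining, mix arthritis and comparison cases within batches, and include a common control tissue in each.

4. Measure mean adaptor intensity by cell type in QuPath, treating patients as the replicates. Lining macrophages and fibroblasts intertwine, so confirm the ranking in clearly separated cells.

5. Repeat the panel on several validation sections from each group, using an antibody to a different adaptor epitope. Even a specific antibody can misrank cell types, possibly because binding partners or fixation hide its epitope unequally. If the rankings disagree, report both as staining intensity until targeted mass spectrometry of sorted cells can settle it.

6. Check the ranking by intracellular flow cytometry on the six frozen samples, which avoids both tyramide amplification and overlapping cells. Use both antibodies, since epitope bias may carry over, and save cells for sorting. First validate them for flow and paraffin staining using knockout or knockdown cells.

As rough planning figures, pending a quote, allow $5,000 for reagents including the second antibody, $3,000 for histology and scanning, $2,000 for flow and $2,000 for repeats. Expect four to five months at two days a week.

Cyclic immunofluorescence is better if you need many more markers or tyramide compresses the signal, but takes more hands-on time. Imaging mass cytometry avoids autofluorescence, but samples small regions and would probably exceed your budget. Laser capture cannot cleanly separate the intermingled lining cells.

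Before booking, confirm that your 24 patients include enough non-rheumatoid controls, and check existing H&E slides for intact lining.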